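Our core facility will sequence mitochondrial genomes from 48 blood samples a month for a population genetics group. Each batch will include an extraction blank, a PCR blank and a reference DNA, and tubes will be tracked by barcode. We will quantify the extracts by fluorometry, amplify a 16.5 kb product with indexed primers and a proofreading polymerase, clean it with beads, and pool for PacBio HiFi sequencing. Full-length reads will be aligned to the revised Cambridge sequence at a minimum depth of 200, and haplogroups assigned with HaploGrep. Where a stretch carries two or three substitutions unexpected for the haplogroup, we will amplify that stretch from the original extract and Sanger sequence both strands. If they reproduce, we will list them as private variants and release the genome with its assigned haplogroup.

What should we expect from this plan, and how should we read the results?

I would expect this to give reliable genomes, with occasional small clusters of real private variants. A haplogroup describes shared ancestry, and individual lineages carry further changes, especially in the control region.

The usual worry about such a cluster is that a segment from another person has been stitched into the sequence. That is a risk when genomes are assembled from separate amplicons, but here each read spans essentially the whole molecule. Contamination should appear as a second set of linked variants across full-length reads, and sporadic PCR chimeras are unlikely to dominate a consensus at a depth of 200. The blanks, reference DNA and barcodes cover the main handling errors.

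Nuclear copies of mitochondrial DNA are also an unlikely explanation. Few are long enough to support a 16.5 kb product, and true mitochondrial templates greatly outnumber them in blood. A short Sanger amplicon is more exposed to them, but it would hardly reproduce by accident the same substitutions seen in the long reads. Polymerase errors should likewise fail to recur in a fresh amplification from the extract. Agreement between the two methods therefore means something.

The method does need intact templates, which fluorometry cannot demonstrate. However, blood normally supplies them, and a degraded extract would show itself through failed amplification or low depth. Bases under the primers, and any small gap between them, are not observed in the sample, but that is an ordinary limit of the amplicon and should rarely affect a haplogroup call.

Go ahead as planned. When the substitutions reproduce on both strands, list them as private variants and release the genome with its assigned haplogroup.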